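Automated DNA extraction from cat faeces is supposed to deliver a sample ready for parasite PCR. According to my reading, it also delivers inhibitors that can hide infections. A solvent prewash helps, but extracts still need testing with added control DNA.

Crude nuclear extracts similarly understate their DNA repair activity, probably because other proteins occupy the test DNA. Decoy DNA restores activity, while purified enzyme needs no such help. In neither field does a good standard prove that real samples read correctly.

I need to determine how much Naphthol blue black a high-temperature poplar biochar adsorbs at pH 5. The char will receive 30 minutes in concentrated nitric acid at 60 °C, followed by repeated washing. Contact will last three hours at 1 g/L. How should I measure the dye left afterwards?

Whatever I choose must work in a liquid containing more than the target, where bystanders can suppress the response. Char leachate is my equivalent of faecal inhibitors or crowding proteins, and unadsorbed dye is what could be missed. Simple absorbance would then probably credit the solid with too much. I have no established decoy, and can't count on washing.

Even washed, this char can give off fragments that appear to bind dissolved dye and push its band about 35 nm toward longer wavelengths. Subtracting their color won't restore the dye's spectrum, so single-wavelength percentages must wait. I'll shake char in dye-free buffer at 1 g/L for three hours, centrifuge, and add known dye to the liquid. If corrected spectra match buffer standards, and test supernatants keep the normal band, I'll use absorbance. Otherwise, I'll validate chromatography with spike recovery.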